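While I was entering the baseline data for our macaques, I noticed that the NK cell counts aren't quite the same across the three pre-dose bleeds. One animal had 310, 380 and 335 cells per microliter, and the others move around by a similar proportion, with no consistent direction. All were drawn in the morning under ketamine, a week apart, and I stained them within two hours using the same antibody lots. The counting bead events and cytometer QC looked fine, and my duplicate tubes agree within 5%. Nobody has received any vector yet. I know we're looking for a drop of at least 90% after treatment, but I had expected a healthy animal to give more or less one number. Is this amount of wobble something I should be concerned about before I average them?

No, this is normal, and you can go ahead and average them. Your example has a mean of about 342 cells per microliter and a coefficient of variation of about 10%, which is quite tight for macaque NK counts.

NK cells move rapidly between blood and tissues, so small differences in excitement before sedation or time under ketamine can shift the count. Your duplicates show that the staining and counting are repeatable, and the lack of a consistent direction argues against drift.

Use the mean of the three bleeds as each animal's own baseline, keep the individual values, and express later counts as a percentage of that mean. For this animal, a 90% drop means about 34 cells per microliter or fewer, far below anything this wobble could produce.

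Keep the same routine after dosing. As counts fall, acquire more of each sample, aiming for at least 100 NK events where possible, which gives a counting error of about 10%.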